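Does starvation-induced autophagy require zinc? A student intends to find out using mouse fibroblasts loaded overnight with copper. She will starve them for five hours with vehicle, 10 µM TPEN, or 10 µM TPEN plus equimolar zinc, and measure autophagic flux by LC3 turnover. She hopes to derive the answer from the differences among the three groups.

Work forward from the treatment to the blot. Under these conditions, expect TPEN to remove roughly half the zinc, a third of the copper and two thirds of the manganese. Any drop in flux therefore has at least three candidate metals behind it.

Next consider the rescue. In aerated, zinc-free buffer, TPEN strips Cu(I) from bathocuproine disulfonate through oxygen-driven trapping as Cu(II), and zinc preloading blocks the transfer over minutes. Since added zinc can prevent the capture of another metal, restored flux cannot single out zinc.

It follows that she must lower copper separately. The membrane-permeant Cu(I) chelator PSP-2, at 10 µM for five hours, roughly halves copper in such cells and spares zinc, iron and manganese. She should run it beside vehicle and TPEN, add PSP-2 preloaded with equimolar Cu(I), and measure viability throughout.

Suppression by free PSP-2, with an inactive and nontoxic loaded control, directs her to copper without excluding zinc. Unchanged flux is informative only once she confirms copper loss. In that event, she should check manganese and manipulate a zinc transporter before concluding that autophagy needs zinc.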